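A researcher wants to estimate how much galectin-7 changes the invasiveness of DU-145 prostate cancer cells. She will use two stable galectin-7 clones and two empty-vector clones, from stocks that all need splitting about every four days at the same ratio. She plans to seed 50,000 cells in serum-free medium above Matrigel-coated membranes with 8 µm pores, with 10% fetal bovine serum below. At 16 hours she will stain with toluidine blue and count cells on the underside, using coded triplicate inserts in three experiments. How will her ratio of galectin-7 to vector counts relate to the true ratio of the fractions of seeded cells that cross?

I picture one of these cells being detached, rinsed into serum-free medium and dropped onto Matrigel. It settles and attaches over the first hour or two, senses serum from below, and spends the remaining time working through the matrix and squeezing through a pore. It then spreads on the underside in serum. As a stable transfectant, it should carry its galectin-7 throughout, so it is still in the state of interest when counted.

I first wonder whether it divides and gets counted twice. DU-145 cells double in roughly 30 to 35 hours, so even uninterrupted growth for 16 hours would multiply numbers by only about 1.4, and these cells spend much of that time recovering with little serum. Only a difference between clones would bias the ratio. Their matching splitting schedules argue against a large one, and even a 20% difference in growth rate would shift the ratio by roughly 7% at most.

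I also wonder about survival, because galectin-7 can sensitise cells to apoptosis. To mimic a substantial invasion effect, though, it would have to kill a sizeable fraction during a brief suspension and an overnight stay on matrix. DU-145 cells tolerate that mild stress well, and the stocks show no growth disadvantage. Once across, these adherent cells have a serum-coated surface to hold, so I expect few to fall off and escape counting.

I therefore expect her ratio of galectin-7 to vector counts to be a good, approximately unbiased estimate of the true ratio of fractions crossing by 16 hours. Equal seeding cancels the denominators, and any modest shared growth or staining loss largely cancels too. A count ratio of 0.5, for example, would mean that about half as large a fraction crossed, with agreement between the two clones of each type supporting galectin-7 as the cause.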